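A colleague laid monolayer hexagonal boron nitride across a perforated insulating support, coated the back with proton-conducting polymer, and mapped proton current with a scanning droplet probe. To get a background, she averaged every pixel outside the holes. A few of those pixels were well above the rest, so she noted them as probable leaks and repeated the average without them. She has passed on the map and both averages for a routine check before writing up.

Neither average should be accepted until the high pixels have been compared with the shape of the crystal. An intact support blocks protons, but a wrinkle leaves a cavity above it. Where that cavity reaches a hole, protons can cross the monolayer and run along to the polymer, probably through trapped water. Her first average may therefore count transport as background, and her second may have thrown it away under the wrong label.

She should record atomic force microscopy height and adhesion maps of the coated sample, since coating itself creates wrinkles. These must include neighbouring holes, even ones outside the current map. She should then overlay the current and look for ridges a few nanometres high under the active pixels.

Pixels on a ridge that leads to a hole should be reported separately as likely channel transport. Those with no such connection deserve a check for leakage or damage. The background should come from flat supported crystal, clear of wrinkles and rims.

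Evidence for this route is still sparse, so her overlay must decide whether it applies.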